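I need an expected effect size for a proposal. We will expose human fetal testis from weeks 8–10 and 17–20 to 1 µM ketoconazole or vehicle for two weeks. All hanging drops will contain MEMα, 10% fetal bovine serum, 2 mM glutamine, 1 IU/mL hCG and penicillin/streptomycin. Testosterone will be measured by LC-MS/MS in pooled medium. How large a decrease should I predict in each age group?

An inhibitor's apparent strength depends on how hard its target pathway is being driven, and you intend to drive this one continuously. Where some enzyme activity survives, a strong upstream signal may restore much of the output. Your upstream signal is hCG, so the decrease could be small or undetectable in either group. The older tissue has less suppression to lose, and you might end up calling it insensitive to the drug.

I can't give you a trustworthy number for that recipe. Compensation is only the probable explanation, the evidence for masking is thin, and laboratories' results conflict. Nor is it known whether a lower hCG dose avoids the problem.

I can give numbers if you take hCG out of the common medium, as I recommend. With complete changes every 48 hours, pooled over 14 days, expect testosterone to fall by about 70% in your younger group and 30–45% in the older one. Both make enough unaided for inhibition to be seen.

Write in a separate 1 IU/mL hCG arm to demonstrate responsiveness. Then make your first milestone a check of suppression at both ages, calculated as 100 × (1 − treated/mean vehicle value from the same fetus).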